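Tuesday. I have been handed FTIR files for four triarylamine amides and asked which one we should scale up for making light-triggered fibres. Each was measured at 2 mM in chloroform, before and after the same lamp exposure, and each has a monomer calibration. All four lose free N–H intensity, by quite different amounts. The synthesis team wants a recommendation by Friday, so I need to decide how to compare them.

The obvious move is to pick the biggest N–H loss, but I might simply be selecting for oxidation. A few percent of radical cations can perturb several times as many molecules, apparently through mixed-valence association, so subtracting radicals won't rescue the ranking. I'll calculate 1 − A/A₀, comparing each free N–H area with its fully dissociated value, and mark irradiated results "at most". Upper bounds cannot rank candidates, and bands near 3200 and 1566 cm⁻¹ suggest oxidation. Before recommending one, I need growth at 3290 and 1655 cm⁻¹ beyond dark controls, backed by scattering.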